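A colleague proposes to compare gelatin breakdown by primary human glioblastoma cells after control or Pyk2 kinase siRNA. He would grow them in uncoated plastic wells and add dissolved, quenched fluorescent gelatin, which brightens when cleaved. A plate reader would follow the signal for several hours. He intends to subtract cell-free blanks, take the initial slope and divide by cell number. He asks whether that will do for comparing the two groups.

Go ahead with the blank-corrected slope per cell. Pyk2 siRNA does complicate the version of this assay that scores dark area in a gelatin coating. Some primary human glioblastoma lines fold and tear that layer after knockdown, and a threshold mistakes the gaps for digestion. Here the gelatin is dissolved, and the signal is light gained through cleavage. There is no coating to rip and no dark area being counted. He should fit the linear part of each trace and compare the groups across independent transfections, as planned.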